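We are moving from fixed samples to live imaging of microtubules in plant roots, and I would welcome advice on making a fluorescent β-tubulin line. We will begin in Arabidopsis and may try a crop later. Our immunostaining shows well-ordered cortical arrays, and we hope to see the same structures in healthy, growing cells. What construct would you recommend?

Use GFP-TUB4 carrying the T166A substitution, expressed from the TUB4 promoter. The substitution is the essential part. Without it, the fusion decorates microtubules in aerial organs but stays diffuse in root cytosol. Neither usual remedy is attractive, since further transformants tend to repeat the pattern and 35S expression costs growth and survival.

Take about 1.5 kb upstream of the start codon and use it to drive a full-length cDNA tagged with GFP at its N-terminus. Convert threonine 166, counted from the tubulin's own start, to alanine.

Examine roughly ten independent lines in your target root cells. Count distinct filaments per unit length across each cell, and use your immunostaining to confirm their identity. Test elongation, skewing and cell-file twisting against untransformed plants, as the reported normal growth has not been quantified.

You will need an independent marker for work on dynamics, NEK6 or tubulin phosphorylation, because the mutation removes a possible regulatory site. Thr166 is widely conserved, but any benefit in your crop will need its own test.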